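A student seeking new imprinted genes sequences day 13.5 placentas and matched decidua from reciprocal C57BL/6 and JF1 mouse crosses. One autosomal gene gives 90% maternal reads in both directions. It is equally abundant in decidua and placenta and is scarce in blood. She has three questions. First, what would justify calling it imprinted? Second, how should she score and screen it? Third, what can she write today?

Answer 1. She must measure its allelic bias in RNA known to be fetal. She can use cultured trophoblast, allele-resolved cells of verified fetal genotype, or embryos transferred into genetically distinguishable mothers. Dissected placenta carries a thin layer of maternal cells from the invasion front. Genes peculiar to that layer are diluted in whole decidua, so they show no warning enrichment while supplying maternal reads in both crosses.

She should also locate the transcript by in situ hybridization or spatial single-cell data. Signal in bordering maternal cells makes the bulk ratio uninterpretable. Signal in trophoblast does not rescue it, since both sides may express the gene.

Answer 2. The score is the JF1 allele's share when maternally inherited minus its share when paternally inherited, here 0.90 − 0.10 = 0.80. The ratio r is decidual expression divided by placental expression, here 1. She estimates contamination c from biallelic genes, whose scores approximate c × r, and subtracts c × r from every score. If c is 0.05, her gene retains 0.75.

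She then requires a significant, replicated absolute score of at least 0.4, discarding genes with r above 3 and blood-enriched newcomers. New maternal candidates are retested with her highest c and a cutoff such as 0.7. Finally, she compares survivors with validated imprinted genes. An overwhelmingly maternal list that seldom lies near parent-specific methylation suggests leftover contamination, although some imprinting needs no methylation.

Answer 3. Even if the gene passes every filter, she can write only that the tissue is maternally biased, that either maternal interface cells or imprinting could explain this, and that allelic usage in trophoblast is unknown. A biallelic gene would also read 90% maternal if adhering cells supplied 80% of its transcripts. It stays out of her imprinting analyses until tested directly.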